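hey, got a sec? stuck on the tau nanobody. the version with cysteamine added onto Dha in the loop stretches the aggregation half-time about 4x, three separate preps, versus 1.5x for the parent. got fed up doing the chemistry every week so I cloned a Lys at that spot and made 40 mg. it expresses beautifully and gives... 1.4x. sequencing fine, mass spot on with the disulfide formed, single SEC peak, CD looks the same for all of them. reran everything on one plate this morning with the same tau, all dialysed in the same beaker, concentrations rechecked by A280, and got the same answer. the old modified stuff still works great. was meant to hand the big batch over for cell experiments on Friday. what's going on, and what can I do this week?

Your Lys batch is probably fine, but matching the adduct's charge and size needn't reproduce its gain. Cysteamine addition to Dha usually gives both D- and L-thialysine, while the ribosome gives you only L-lysine. The D epimer could be your active species, or the reactions could subtly rearrange the loop. You can't tell which yet, as either can leave the mass, SEC and overall CD looking normal.

Less likely, the chemistry creates another active species, such as a disulfide-scrambled form, or the sulfur itself matters, since it lowers the amine pKa and slightly alters the geometry. Your shared dialysis makes free reagent an unlikely explanation.

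Here's what I'd do this week:

- Start another modified batch from the Cys precursor today, as the Lys protein can't be converted. Ask how much the first cell experiment really needs, because 10 mL at 5 µM is only about 0.75 mg. Your old stock might cover it.
- Take the parent and some Lys mutant through the same chemistry alongside it, and compare treated and untreated samples in one dilution series. If either improves, look for a side reaction elsewhere in the protein by non-reducing peptide mapping. Save some Dha intermediate for that plate too.
- Run the good material on a shallow reversed-phase gradient and look for two equal-mass peaks. One peak doesn't exclude epimers, and a digest often resolves them better.
- If they separate, collect and assay both, with a parent control for refolding, or try high-resolution cation exchange to keep them native. One strong fraction and one resembling Lys would support the epimer explanation, while two equally strong fractions would point to a shared loop change or the sulfur. Assigning D and L can wait for peptide standards.

On Friday, hand over the modified material, endotoxin-checked and labelled as a probable epimer mixture, with the Lys mutant as a closely matched comparator. If there isn't enough for a pilot, delay a few days. Then make one large modified batch and freeze single-use aliquots, which gets you out of the weekly chemistry. Assay it against a saved good aliquot, since the right mass won't tell you whether the epimer ratio has shifted.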